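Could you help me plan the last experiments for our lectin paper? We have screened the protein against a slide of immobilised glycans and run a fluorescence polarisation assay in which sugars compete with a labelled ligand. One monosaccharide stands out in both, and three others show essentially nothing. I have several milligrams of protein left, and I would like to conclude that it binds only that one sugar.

Spend that protein on isothermal titration calorimetry with all four free sugars. Any of your negatives could rival the main ligand at a separate pocket enclosing the anomeric hydroxyl. Sugars anchored through that position cannot enter, and your probe reports only on its own sites.

Start with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer. Subtract sugar-into-buffer blanks, compare dissociation constants, and repeat featureless runs at a different temperature. If you skip this, confine your conclusion to the tethered glycans and the probe's sites.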